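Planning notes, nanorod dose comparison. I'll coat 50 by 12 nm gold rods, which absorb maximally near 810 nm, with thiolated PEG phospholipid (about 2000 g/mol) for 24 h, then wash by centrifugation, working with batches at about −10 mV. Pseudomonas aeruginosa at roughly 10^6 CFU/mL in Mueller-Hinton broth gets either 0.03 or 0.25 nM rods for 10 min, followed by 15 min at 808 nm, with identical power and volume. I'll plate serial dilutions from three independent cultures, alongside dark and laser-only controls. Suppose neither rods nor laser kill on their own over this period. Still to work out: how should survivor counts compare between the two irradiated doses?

If this comparison misled despite clean controls, the fault would lie in something that matters only when rods and light are combined. One candidate is aggregation in broth, which would shift absorption away from 808 nm without affecting either control. A potential of −10 mV offers little electrostatic protection, but these rods are stabilised sterically by anchored PEG, which generally tolerates broth salts and peptides. Aggregation would have to remove most of the higher dose's absorption, selectively and within 25 minutes, to erase an eightfold concentration difference. That is unlikely, and a spectrum taken in broth would reveal it.

The other candidate is saturation. With a rough extinction coefficient of 4 × 10^9 per molar per centimetre, the doses give absorbances of about 0.1 and 1 over a centimetre. They would absorb roughly a quarter and nine tenths of the light, so the higher dose still delivers about four times the heat, with a larger ratio in a shallower sample. Killing rises steeply above roughly 50°C, so this difference should matter. Both doses could reach the plating limit if the power were high enough for even the dilute sample to become lethally hot, which recording the temperature would show.

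The 0.25 nM dose should therefore leave fewer survivors than 0.03 nM, potentially by several orders of magnitude rather than in proportion to dose. The size of the gap depends on power and volume, and any plates without colonies should be reported as below the detection limit.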